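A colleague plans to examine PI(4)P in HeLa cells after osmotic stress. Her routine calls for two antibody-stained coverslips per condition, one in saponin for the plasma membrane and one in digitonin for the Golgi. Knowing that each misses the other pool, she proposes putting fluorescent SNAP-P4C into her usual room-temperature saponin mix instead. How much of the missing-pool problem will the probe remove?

A hasty reading would take any dark compartment as empty of PI(4)P, on the assumption that changing the reagent had secured full coverage. How much the swap alone achieves is uncertain. The probe and antibody patterns come from separate experiments, so the gain may lie in the probe or in the cells, fixation or staining.

With its complete recipe, however, SNAP-P4C shows plasma membrane, Golgi and endosomes together in HeLa cells, removing the need for a second detergent. She should fix with 4% paraformaldehyde and 0.2% glutaraldehyde prewarmed to 37°C, quench, and stain on ice for 45–60 minutes using 500 nM probe in PIPES buffer with 0.5% saponin and 5% BSA. Cold washes and post-fixation follow. Her first run should include a Golgi marker and confirm that GSK-A1 dims the plasma membrane and PI4KIIIβ-IN-10 the Golgi.

Detection may still be uneven, so brightness will not tell her which compartment holds more lipid. My recommendation is to drop the room-temperature mix and use the full recipe on one sample per condition.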